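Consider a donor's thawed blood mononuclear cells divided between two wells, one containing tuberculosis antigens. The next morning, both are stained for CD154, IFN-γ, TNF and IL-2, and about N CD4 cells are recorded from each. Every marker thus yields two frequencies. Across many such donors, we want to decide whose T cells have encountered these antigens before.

The instinctive calculation is stimulated minus unstimulated CD154. That equals specific response plus induced non-specific activation plus noise, whose standard deviation is roughly √(2b/N) at background fraction b. Noise alone makes about half of true non-responders positive.

Therefore, shrink b by counting cells expressing any of the three cytokines. Control noise with one-sided Fisher's exact tests, requiring Benjamini–Hochberg adjusted values no greater than 0.01. Guard against modest non-specific rises by also requiring threefold background.

CD154's performance varies among laboratories, so verify yours using donors of known interferon-gamma release assay status.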